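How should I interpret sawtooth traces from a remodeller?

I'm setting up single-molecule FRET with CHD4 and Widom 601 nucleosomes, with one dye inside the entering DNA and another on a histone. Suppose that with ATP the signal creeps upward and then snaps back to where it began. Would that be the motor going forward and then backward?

The shape alone can't tell you. In this system, CHD4 produces gradual rises even without ATP, at about half the size, and roughly two in three rises reset whether ATP is there or not. An internal AF555 placed 9 bp outside the core on the entry side also makes sliding less complete.

So why does the signal snap back? The dye may obstruct entry, making some resets failed attempts in which DNA slips out again. Alternatively, the enzyme could be dissociating, or strained DNA could be relaxing, regardless of the dye. These are possibilities, and your next steps are the same whichever is right.

Findings aren't uniform across labs, so run your own nucleosomes, with and without the DNA dye, through a native-gel sliding assay with a common stain. A repeatable deficit shows label interference without explaining the resets. Then collect traces with CHD4 alone and with CHD4 plus non-hydrolysable AMP-PNP. Assign only the additional rise with ATP to hydrolysis, and leave reversal out of your description.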